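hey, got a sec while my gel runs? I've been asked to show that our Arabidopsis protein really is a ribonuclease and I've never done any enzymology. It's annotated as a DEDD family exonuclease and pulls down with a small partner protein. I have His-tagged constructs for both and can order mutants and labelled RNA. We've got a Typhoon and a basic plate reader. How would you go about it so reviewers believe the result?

Sure. I'd show that the purified protein degrades labelled RNA on a gel, and that an identically purified active-site mutant loses all or most of that activity. That comparison matters most to reviewers, because E. coli RNases readily come along in His preps.

Align your protein with characterized DEDD enzymes and change the first motif's catalytic Asp and Glu to alanine together, since single mutants can retain activity. Purify wild type and mutant with and without the partner, plus the partner alone, using nickel followed by gel filtration. The partner may be needed for activity or folding, so coexpress them if solubility is poor.

Start with a 20 to 30 nucleotide unstructured RNA carrying 5′ FAM, as these enzymes work from the 3′ end. Try 50 nM RNA with 10 nM, 100 nM and 1 µM protein in 20 mM HEPES pH 7.5, 50 mM KCl, 1 mM DTT and 2 mM magnesium chloride at 25°C. Sample at 0, 2, 5, 15 and 60 minutes into an equal volume of formamide with 20 mM EDTA, heat briefly, run a 15 to 20% urea gel and scan on the Typhoon. You're looking for progressive shortening. Include a no-protein lane, and skip xylene cyanol, which can interfere with imaging.

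If nothing happens, try 1 mM manganese and different 3′ tails, especially poly(A) and poly(U), since some family members are picky. If the mutant cuts as well as wild type, suspect contamination and add a high-salt wash and a heparin step. Faint cutting could also be the mutant's own, though whether such double mutants retain activity is disputed. Check by assaying separately purified mutant and partner alone and then together, since cutting only on mixing argues against an E. coli RNase.

For the paper, show that activity tracks your protein across gel filtration fractions, that EDTA blocks it, and that the mutant still binds the partner, which suggests it's folded. Compare DNA, duplex RNA and RNA with a blocked 3′ end to establish specificity, and repeat with two independent preps. Save the plate reader for comparing rates later with a fluorophore and quencher substrate, provided it reads fluorescence.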